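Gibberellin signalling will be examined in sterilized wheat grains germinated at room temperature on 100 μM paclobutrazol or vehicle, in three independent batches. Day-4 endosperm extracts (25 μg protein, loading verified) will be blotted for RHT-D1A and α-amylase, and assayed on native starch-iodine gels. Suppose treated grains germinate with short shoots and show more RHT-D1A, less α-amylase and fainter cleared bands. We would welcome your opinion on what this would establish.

Paclobutrazol blocks ent-kaurene oxidation, an early step in gibberellin synthesis. With less gibberellin, DELLA proteins such as RHT-D1A escape degradation and restrain both shoot elongation and α-amylase production in the aleurone. Your observations would match each step of that sequence.

The main alternative is that 100 μM, a substantial dose, simply makes the grains sick. Triazoles can inhibit other cytochrome P450 enzymes, including those involved in sterol synthesis and abscisic acid breakdown, and extra abscisic acid would also lower α-amylase. To overturn your reading, however, these effects would have to account for most of the response. The grains still germinate, and the repressor rises while its downstream target falls, which is what gibberellin depletion specifically predicts and general poisoning does not readily explain. Side effects may add to the size of the change, but they are unlikely to be its main cause.

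I also considered whether equal protein loading could mislead, since control grains will have mobilized more storage protein by day 4. That could exaggerate the α-amylase difference somewhat by enriching the remaining proteins in control extracts. It would tend to enrich RHT-D1A in the controls too, so it would not readily produce the opposite changes you describe.

You could reasonably conclude that paclobutrazol causes RHT-D1A to accumulate and reduces α-amylase abundance and starch-degrading activity, as expected when gibberellin signalling is reduced. The blot and activity gel support each other, with the blot tying the fainter clearing to less α-amylase protein. The experiment would not establish that RHT-D1A itself causes the repression, since its A- and B-genome counterparts should respond too, nor would it directly measure gibberellin or protein turnover. Paclobutrazol plus GA3, which should lower RHT-D1A and restore α-amylase, would strengthen the attribution, but the straightforward interpretation is sound.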